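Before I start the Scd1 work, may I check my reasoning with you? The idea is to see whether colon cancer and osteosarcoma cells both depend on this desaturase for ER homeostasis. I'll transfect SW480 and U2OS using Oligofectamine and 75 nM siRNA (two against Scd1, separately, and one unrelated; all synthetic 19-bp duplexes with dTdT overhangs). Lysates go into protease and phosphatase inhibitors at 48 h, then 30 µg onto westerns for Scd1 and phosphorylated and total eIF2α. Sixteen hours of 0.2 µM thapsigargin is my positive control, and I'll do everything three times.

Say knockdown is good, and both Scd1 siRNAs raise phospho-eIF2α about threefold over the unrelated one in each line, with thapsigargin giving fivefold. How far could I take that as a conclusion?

PKR also phosphorylates eIF2α, so could the RNA itself be responsible? That's unlikely, because efficient activation needs roughly 30 base pairs, yours have 19, and your unrelated duplex matches their dose and chemistry. Two separate Scd1 sequences agreeing also argues strongly against a sequence-specific accident. Threefold, normalised to total eIF2α, is substantial beside thapsigargin's fivefold.

You can conclude that Scd1 depletion triggers eIF2α phosphorylation in both lines, as expected if both need it for ER homeostasis. Since several stresses converge on eIF2α, I'd describe that as consistent with ER stress, and add XBP1 splicing or PERK activation to name the unfolded protein response outright.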